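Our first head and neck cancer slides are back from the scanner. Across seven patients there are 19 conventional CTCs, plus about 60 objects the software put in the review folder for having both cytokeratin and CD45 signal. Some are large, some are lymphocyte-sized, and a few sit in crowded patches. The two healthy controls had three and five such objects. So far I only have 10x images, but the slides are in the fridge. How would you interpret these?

Many are probably leukocytes or imaging artifacts, but some may be real CTCs carrying CD45, so I'd report the 19 conventional CTCs and tally these separately. Sixty across seven patients is about nine each against four per control, which is inconclusive with two controls. Check whether one patient supplies most of them, and normalize to the cells scanned.

The lymphocyte-sized objects are likeliest to be leukocytes with nonspecific cytokeratin staining, though CD45-positive CTCs can be that small. Those in crowded patches probably reflect neighboring cells sharing a mask. The large ones could be doublets, macrophage-like cells or tumor cells with attached leukocytes. Tumor cells can also pick up CD45 from leukocyte vesicles or form true hybrids, but these markers cannot establish either, and how often this happens in head and neck cancer is uncertain.

Reimage soon, before the signal fades, at 40x or 60x with short z-stacks, including the control objects and some conventional CTCs. Let the slides warm in the dark first to avoid condensation. Two nuclei with separate outlines suggest a doublet, a lobed nucleus suggests a granulocyte, and signal in an unused channel suggests autofluorescence. One intact nucleus with cytoplasmic cytokeratin and its own CD45 signal deserves follow-up, whatever the cell's size.

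If convincing cells remain, record their coordinates and restain for CD68 and CD66b, adding p40 if you have room. Don't reject a convincing cell on one leukocyte marker alone, since CD45-positive CTCs can carry others, such as CD3, CD14 or CD16. Tumor origin would need genetic evidence, such as copy number changes matching the tumor and absent from the patient's leukocytes. For the next batch, add Fc block, spin down the antibodies, plate less densely and include more healthy donors.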